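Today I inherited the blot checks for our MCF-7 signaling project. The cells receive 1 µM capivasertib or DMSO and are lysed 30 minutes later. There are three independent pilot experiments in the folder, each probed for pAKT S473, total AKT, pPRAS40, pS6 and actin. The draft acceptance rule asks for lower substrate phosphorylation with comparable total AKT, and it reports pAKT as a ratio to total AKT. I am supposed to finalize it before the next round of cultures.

The exposure is only 30 minutes, at a modest dose. Total AKT becomes an unsafe reference when cells spend many hours in an ATP-competitive inhibitor, such as a day in 25–50 µM capivasertib, because the protein itself can decline. In that setting I would let a batch pass with less AKT. Half an hour leaves too little time for appreciable loss of such a long-lived protein, so the draft is sound and I can finish it in the ordinary way.

1. I will quantify unsaturated exposures, subtract background and confirm from actin that the lanes were evenly loaded.

2. For each target, I will divide band/actin in the treated lane by band/actin in its matched DMSO lane. Total AKT should come out near 1.

3. I will calculate pAKT/total AKT and express it relative to DMSO, as drafted. Capivasertib usually raises this signal even while it holds the kinase inactive, and the pilots will confirm the direction in our cells.

4. I will take reduced pPRAS40 as the direct evidence of inhibition, with pS6 in support. S6 lies further down the pathway and may respond more slowly.

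5. I will use the three pilots and the scatter among DMSO replicates to choose a minimum reduction in substrate phosphorylation and a tolerance for total AKT. If the folder lacks replicate DMSO lanes, I will run some.

6. I will check that the treated pilots pass and that one DMSO sample compared with another fails. Then I will fix the limits before any new cultures are treated.

The final rule will read: "Accept when substrate phosphorylation is below the cutoff, loading is even and total AKT is comparable to vehicle." If a lane shows much less AKT, I will look into loading, transfer and sample handling, and rerun it.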